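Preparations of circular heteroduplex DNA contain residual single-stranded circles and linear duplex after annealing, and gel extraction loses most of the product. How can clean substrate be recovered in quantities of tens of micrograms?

Replace the gel with two bulk steps: benzoylated naphthoylated DEAE (BND) cellulose to remove the single-stranded circles, and exonuclease V (RecBCD, also sold as Plasmid-Safe DNase) to destroy the linear duplex. Both spare nicked circular duplex and scale easily.

Adjust the annealed DNA to 1 M NaCl and pass it through BND cellulose equilibrated in the same salt. Single-stranded DNA binds, while duplex flows through. Wash, pool and ethanol precipitate or desalt. Then digest at 37°C with 1 mM ATP in the supplier's buffer, for an hour or longer, until the linear band disappears. Finish with phenol extraction and precipitation or a centrifugal concentrator, and remove residual nucleotides by gel filtration before measuring absorbance. Avoid T5 exonuclease and exonuclease III, which attack nicks.

Pilot both steps on a microgram or two, because excess resin costs yield and overdigestion can damage product, particularly if it is gapped. Start with several times the DNA you need, keep every fraction until you have seen the gel, and avoid miniprep columns, which saturate at this scale.

If BND cellulose is unavailable, anneal with excess linear duplex to use up the circles and try exonuclease V alone, which also slowly cleaves single-stranded circles. For covalently closed substrate, ligate and band in CsCl with ethidium bromide, then add a defined nick with a nicking enzyme if needed.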